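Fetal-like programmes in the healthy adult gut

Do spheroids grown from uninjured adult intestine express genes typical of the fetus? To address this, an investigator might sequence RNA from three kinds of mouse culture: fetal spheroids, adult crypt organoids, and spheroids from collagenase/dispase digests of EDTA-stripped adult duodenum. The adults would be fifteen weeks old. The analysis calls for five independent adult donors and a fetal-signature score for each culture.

Most people would embed all three preparations in Matrigel domes. That suits fetal spheroids and crypts, but adult digests handled this way reportedly grow for only a third or so of donors. Five mice might supply just one or two profiles.

Adult digests grow reliably when started between two layers. Distribute the strained, washed cells over set Matrigel in liquid ENR (medium with EGF, Noggin and R-spondin). Following 1 h at 37°C in 5% CO2, remove the fluid and unattached matter. Then seal the cells under further Matrigel and, once it is solid, supply ENR with 10 µM Y-27632. Use basal medium without growth factors from 48 h, feed on alternate days and passage into domes every 4–6 days.

Sandwich-derived and dome-derived spheroids have very similar transcriptomes, so the gain in donors comes with little change in expression. The resulting scores describe cultured cells, rather than the founders as they were in the intestine.

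For this study, start the five adult digests in sandwiches and harvest all three culture types from domes at matched passages.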